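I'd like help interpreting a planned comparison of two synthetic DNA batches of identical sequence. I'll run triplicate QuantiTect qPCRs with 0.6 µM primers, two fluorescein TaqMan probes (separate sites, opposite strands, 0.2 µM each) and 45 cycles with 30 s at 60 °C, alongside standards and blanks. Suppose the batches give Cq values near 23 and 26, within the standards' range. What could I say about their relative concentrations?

Converting a Cq gap into a ratio assumes that both templates amplify and generate signal alike. Your two fluorescein probes don't threaten that. They occupy separate sites on opposite strands, so their signals add, and any resulting shift in Cq applies equally to both batches and the standards.

Synthetic DNA does differ from the intact, double-stranded biological DNA that qPCR usually measures. It may be single-stranded, which delays Cq by about one cycle per molecule relative to a duplex. That cancels if both batches have the same form, although it could bias absolute values twofold against double-stranded standards.

It can also contain truncated or chemically damaged molecules that contribute to absorbance but don't amplify. To explain three cycles alone, one batch would need roughly an eightfold smaller usable fraction, which is unlikely for comparably made and purified batches of one sequence. After the first few cycles, both reactions are mostly copying identical enzymatic products, so synthesis defects won't produce a compounding difference in efficiency.

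With clean blanks and a good standard curve, you could say that the Cq 23 batch contains about eight times the concentration of amplifiable target in the Cq 26 batch, assuming equal dilutions and input volumes. For the exact figure, read both from the curve or raise one plus the fractional efficiency to the power of the Cq difference. At 90% efficiency, that gives about sevenfold. Report it as amplifiable copies, since the assay does not measure total DNA mass.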